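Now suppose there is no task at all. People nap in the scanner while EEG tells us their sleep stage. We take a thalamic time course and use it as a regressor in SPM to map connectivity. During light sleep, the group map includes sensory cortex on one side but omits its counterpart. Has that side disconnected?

You cannot say until you know it was analysed. EEG equipment, probably its cabling, can darken cortex enough to fail SPM's default cutoff of 80% of global mean intensity. A single sleeper can thereby erase a region from the group analysis, and no significance threshold will reveal it. Lay the individual and group masks over the anatomy, then look for matching shadows in the mean images. If excluded tissue still has signal, restore coverage, for instance by lowering the intensity cutoff with an explicit brain mask, and refit. Confirm coverage before discussing disconnection.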